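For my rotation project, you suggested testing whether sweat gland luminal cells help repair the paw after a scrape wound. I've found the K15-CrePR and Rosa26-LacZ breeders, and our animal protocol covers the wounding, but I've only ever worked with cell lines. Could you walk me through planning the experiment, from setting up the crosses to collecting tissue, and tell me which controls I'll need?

I'd label the luminal cells in pups, let the mice grow up, scrape one hind paw, and look for blue cells in the healed epidermis. Timing matters because adult induction of K15-CrePR also marks myoepithelial cells, so you couldn't tell which layer did the repair. Allow four to five months from pairing, and ask now whether suitable litters are due.

Cross K15-CrePR hemizygotes to Rosa26-LacZ homozygotes, giving about half usable pups, and genotype at weaning. Three or four breeding cages is a reasonable start. Aim for four or five mice per time point, using both sexes.

Give whole litters RU486 daily from postnatal day 5 through 9 (P5 to P9), piloting a pup dose and checking that your protocol covers it. It ends pregnancies, so handle it carefully and keep it away from pregnant breeders. This window may not be luminal-only in every colony, so check two or three mice at P22, co-staining for K8 (luminal) and SMA (myoepithelial). Compare with a few adults given 1% RU486 in ethanol on the paws daily for five days. If the pups have myoepithelial label, lower the dose or try another luminal driver. Check the duct and epidermis too, because label there would prevent you from crediting the coil. If topical labeling is weak, try systemic dosing.

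At nine to ten weeks, scrape off the pad epidermis under anesthesia with approved analgesia. Practice on cadavers with an experienced colleague, and confirm depth by H&E. Collect at days 3, 7 and 14, giving EdU two to four hours beforehand to see who is dividing.

Your controls are the unwounded opposite paw, induced mice collected on wounding day for the starting pattern, wounded vehicle-treated mice from separately housed litters for leaky Cre, and Cre-negative littermates for background staining. Include known LacZ-positive tissue in every run.

Fix dissected pads in 0.2% glutaraldehyde for about 30 minutes on ice, since overfixation kills the enzyme. Cryoprotect in sucrose, cut 10 to 15 µm frozen sections, and stain in X-gal overnight at 37°C, near pH 7.5. Fix a few pads briefly in paraformaldehyde instead for antibodies. Score blind, with the mouse as your replicate.

Ducts generally do the repair while coils stay quiet, so you may see no blue epidermis. Record how many coils beneath each wound are labeled, which makes a negative result convincing.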